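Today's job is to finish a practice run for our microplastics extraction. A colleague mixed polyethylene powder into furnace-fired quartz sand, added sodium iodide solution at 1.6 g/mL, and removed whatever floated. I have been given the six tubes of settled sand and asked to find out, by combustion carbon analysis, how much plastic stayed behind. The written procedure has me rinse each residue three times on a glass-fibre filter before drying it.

Residues like these come from floating off light material, which leaves the sinking solids soaked in brine. With real soil, I would skip rinsing before carbon analysis, because diluting the salt releases organic matter from sodium-saturated particles. Fired quartz carries no such organic matter, though, and polyethylene is insoluble in water and stays on the filter. I will therefore rinse as written, dry, weigh and homogenise each residue with its filter. Carbon concentration times dry mass, less a sand-and-filter blank, gives the plastic carbon, and dividing by 0.856 gives the polyethylene mass.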